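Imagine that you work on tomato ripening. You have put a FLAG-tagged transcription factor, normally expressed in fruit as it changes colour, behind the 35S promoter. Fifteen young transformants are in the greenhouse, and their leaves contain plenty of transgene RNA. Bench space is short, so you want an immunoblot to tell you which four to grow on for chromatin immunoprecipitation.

The tempting move is to punch leaf discs today and compost whatever gives an empty lane. But the promoter only ensures that RNA gets made. How long the protein survives depends on the cell, and a leaf may send a regulator straight to the proteasome while its home tissue lets it build up.

So keep those plants until they fruit. Take fruit wall at colour change from the earliest few, and run it next to their leaves, with both tissues from untransformed tomato as controls. You need this trial run because the idea rests on limited observations of a wheat protein. If only fruit gives a dependable band, rank all the plants on fruit of equal ripeness. If leaves prove dependable too, you may use them.

What about a plant with RNA and no visible protein? Make protoplasts from its leaves, split them between 50 µM MG132 and DMSO alone, and sample at zero, two and four hours. A band that emerges only under MG132 suggests that the protein is being made and destroyed. The cells must be alive, since no lysis buffer restores what vanished before harvest.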